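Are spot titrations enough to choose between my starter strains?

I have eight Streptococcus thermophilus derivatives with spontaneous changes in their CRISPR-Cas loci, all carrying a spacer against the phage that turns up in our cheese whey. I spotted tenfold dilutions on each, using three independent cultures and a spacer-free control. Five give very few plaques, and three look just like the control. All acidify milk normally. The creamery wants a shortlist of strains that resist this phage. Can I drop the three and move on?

Yes, drop those three and shortlist the other five using your plaque counts. For each culture, divide the phage titre on the candidate by the titre on the spacer-free control. This is the efficiency of plaquing, and lower values mean better protection. Favour strains that are consistently low across replicates, then confirm that they acidify milk with the phage present.

Plaque counts can mislead when someone wants to know whether an altered system retains any DNA interference. A weakened system may allow normal plaquing, presumably because successive rounds of infection swamp it, while still hindering plasmid establishment. That question calls for transforming cells that already express the system with target, escape-mutant and empty plasmids.

Your creamery, however, has asked for strains that resist this phage, and you have measured that directly. Finding a trace of activity against a plasmid would not earn a susceptible strain a place in the vat. Just record the rejected strains as giving no detectable protection against this phage, since you have not shown that their systems are dead.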